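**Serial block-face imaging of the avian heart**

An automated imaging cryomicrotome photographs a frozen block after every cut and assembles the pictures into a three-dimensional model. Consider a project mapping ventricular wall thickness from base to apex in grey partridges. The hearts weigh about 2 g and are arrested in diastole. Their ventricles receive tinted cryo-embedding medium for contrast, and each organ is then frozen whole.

The quality of the model is largely decided at the syringe. Lifelike distension seems desirable, yet a volume that the ventricle easily holds in life can rupture its right free wall on freezing. The probable cause is expansion of the watery medium against tissue that can no longer yield. Imaging the block face offers no protection, because the damage precedes cutting.

Inject only enough to define the chambers:

Volume per ventricle (mL) = 0.5 × 0.175 × M^1.05

Here M is heart mass in grams, and the result is half the predicted stroke volume. A 2 g heart takes about 0.18 mL per side. A whole stroke volume already risks rupture, and an end-diastolic estimate is about three times the appropriate amount. Draw off any surplus before cooling.

The optimal fraction is unknown and should be checked on spare hearts for each species and freezing method. Tears or escaped medium call for a smaller fraction, whereas collapsed cavities call first for a leak check. Keep the chosen fraction throughout, and interpret the maps as standardized comparisons, which need not match living diastolic dimensions.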